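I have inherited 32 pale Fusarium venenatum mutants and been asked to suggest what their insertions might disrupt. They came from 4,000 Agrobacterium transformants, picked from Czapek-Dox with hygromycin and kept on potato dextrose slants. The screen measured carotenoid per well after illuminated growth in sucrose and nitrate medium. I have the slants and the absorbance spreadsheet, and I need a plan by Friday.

My first thought is to cross off auxotrophs because Czapek-Dox is minimal. But have these strains ever grown on it alone? They shared those plates with bacteria and untransformed hyphae. I cannot prove they were fed, but the slants would have preserved any dependent survivors.

Would a few matter? Their share of hits is frequency times chance of scoring, divided by hit rate. Mine is 0.8%, and a starved well would almost certainly read pale. Just eight such strains in the library would explain a quarter of my list.

So I need bacteria-free, single-spore cultures, raised on rich agar. I will spot equal numbers of washed spores apart on potato dextrose, plain Czapek-Dox and screening agar, with the parent, and read diameter and density next week. Alternative carbon sources and ammonium will help separate utilization and assimilation defects. Strains weak everywhere get their own category. Those needing rich medium get amino acid, vitamin and nucleobase pools, then single supplements, followed by dry weight and carotenoid measurements. Gene assignments must await complementation. On Friday, auxotrophy stays on the list.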